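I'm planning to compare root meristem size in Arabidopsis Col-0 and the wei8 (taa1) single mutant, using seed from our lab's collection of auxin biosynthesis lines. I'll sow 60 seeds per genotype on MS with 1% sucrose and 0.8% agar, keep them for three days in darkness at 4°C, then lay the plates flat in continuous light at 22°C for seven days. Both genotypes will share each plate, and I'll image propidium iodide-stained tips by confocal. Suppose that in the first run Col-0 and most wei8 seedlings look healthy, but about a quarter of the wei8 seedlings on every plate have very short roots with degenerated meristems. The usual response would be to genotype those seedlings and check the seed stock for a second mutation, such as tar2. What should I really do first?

A quarter is what I'd expect from a recessive allele segregating in the progeny of a heterozygote, and tar2 is a natural candidate. The wei8 tar2 double mutant loses its root meristem and is commonly maintained through plants homozygous for wei8 and heterozygous for tar2. A collection of auxin biosynthesis lines could easily hold such a stock. Still, the ratio alone can't distinguish segregation from a partly penetrant response to the conditions.

Could the flat plates be responsible? Some roots will enter the agar while others run along it, changing their mechanical and ethylene exposure. But wei8 mainly weakens the root's response to ethylene, which doesn't readily explain meristem collapse, and I have no stated link between position and damage. Drying or a bad patch of medium should vary among plates and touch the neighbouring Col-0. Continuous light, 1% sucrose and 22°C are routine conditions in which TAR2 should largely cover for the loss of TAA1. Old seed could affect one genotype, but I'd expect poor germination and a spread of vigour more than two distinct classes. Staining damage can't explain roots that were already short.

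What would make the finished comparison wrong is assuming that the healthy seedlings are true single mutants. If tar2 is segregating, about two thirds of them should be heterozygous, so simply discarding the stunted ones could give me convincing measurements of the wrong genotype. Including healthy siblings in the PCR tests both that assumption and the diagnosis. Affected seedlings should be homozygous for tar2, and healthy ones should not.

I'd do the usual thing first. Genotype about eight affected and twelve healthy seedlings for wei8 and the tar2 alleles held in the lab, with Col-0 as the control, and take the meristem measurements from a verified single-mutant stock. I'm fairly confident that a second mutation is segregating, with tar2 the leading candidate until the PCR confirms it.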